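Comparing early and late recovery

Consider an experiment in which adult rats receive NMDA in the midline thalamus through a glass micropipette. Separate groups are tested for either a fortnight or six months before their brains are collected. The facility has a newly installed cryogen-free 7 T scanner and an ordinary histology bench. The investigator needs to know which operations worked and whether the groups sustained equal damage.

Most people would first trace cresyl violet sections at low power. Because stained glia obscure the border, this misses about half the lesion, and more after long survival, making equal groups look different. Instead, trace the neuron-free area on NeuN sections and multiply summed areas by their spacing.

To identify failures, take T2-weighted scans one hour after infusion, when brightness is most extensive. Vehicle and failed infusions show little. Successful ones appear roughly five times their final size. Findings differ between laboratories, so validate both measurements in a pilot with vehicle controls.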